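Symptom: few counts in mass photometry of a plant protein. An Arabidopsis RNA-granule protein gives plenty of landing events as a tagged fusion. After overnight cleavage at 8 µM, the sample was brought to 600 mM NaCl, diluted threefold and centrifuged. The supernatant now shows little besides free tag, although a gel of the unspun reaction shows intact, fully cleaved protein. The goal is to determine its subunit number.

Any subunit number from this supernatant could describe only a small leftover fraction. Some condensates form below 1 µM and resist salt and glycerol, so check the pellet. Cleave fresh aliquots and, within an hour of condensation, screen 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine. Waiting overnight raises the amount needed. Success varies by protein, so compare spun and unspun gel bands, and keep the lowest concentration giving nearly full recovery throughout preparation. Measure that day at two residual arginine levels with matched blanks, since arginine may weaken oligomers.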